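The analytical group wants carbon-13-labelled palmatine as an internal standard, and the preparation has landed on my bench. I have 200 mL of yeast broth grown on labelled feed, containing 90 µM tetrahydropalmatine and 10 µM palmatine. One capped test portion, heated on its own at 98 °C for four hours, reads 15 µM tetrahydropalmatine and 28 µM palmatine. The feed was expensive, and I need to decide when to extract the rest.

Most people would extract at four hours, since the starting material is nearly gone. Doing so could send most of my label into the waste. Of the 75 µM consumed, only 18 µM has become palmatine. The other 57 µM is probably partly oxidized and still able to finish, so the leftover 15 µM does not cap my gain. Heating for around 36 hours might roughly quadruple the new product.

I will spend a little broth on small capped replicates with identical headspace, pulled at 0, 4, 12, 24, 36 and 48 hours and read against a curve reaching 100 µM. For each palmatine reading P, net yield is (P − 10)/90. I will choose the time after which widely spaced samples agree within replicate scatter.

I should promise no amount yet, because broths give anywhere from about a third to 80%, and the reason is untested. The larger bottle may also behave differently from the tubes, so I will sample it too and extract only when its palmatine has levelled off.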